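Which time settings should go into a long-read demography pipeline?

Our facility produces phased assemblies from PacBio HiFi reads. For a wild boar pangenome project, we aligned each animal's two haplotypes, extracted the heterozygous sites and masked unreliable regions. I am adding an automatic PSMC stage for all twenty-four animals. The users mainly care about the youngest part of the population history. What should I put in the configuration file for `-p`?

Put in three values and have the pipeline select one per boar. Accurate assemblies still pass through PSMC's time intervals, which can produce a huge false peak in one recent step. Dividing the first interval is the familiar fix, yet it can also give a peak to a previously clean genome. Which happens varies within a species, so any hard-coded value may damage some outputs.

1. Launch otherwise identical jobs with `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Never drop the unsplit job to save time. The other two can agree and both be wrong.

2. Draw an overlay for each animal. Flag lone recent peaks, marking those absent from any run as probable artifacts.

3. For each recent step, compute Ne / max(Ne of adjacent steps), where Ne is effective population size. Count merged intervals as one step, or their identical values will hide a spike. Select the run with the lowest maximum, defaulting to unsplit when all are clean. No threshold has been validated, so have someone inspect the plots. Do not penalize broad humps or reward an expected history.

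4. Verify that the runs agree in deeper time and that selected curves are similar within populations. Bootstrap using each boar's selected value. Label a period unresolved if its isolated peak appears in every run. Reserve growth, structure or admixture as explanations for features that cover several steps and withstand the comparison.

5. Export the selected curves, the rule, each animal's pattern and supplementary plots of the rejected runs. Users should confirm recent differences between animals under one shared pattern.

How often splitting introduces peaks is unknown, and the least spiky result is not guaranteed correct. Offer a multi-genome analysis such as SMC++ as a check, and shade approximately the latest thousand generations as unreliable on every plot.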